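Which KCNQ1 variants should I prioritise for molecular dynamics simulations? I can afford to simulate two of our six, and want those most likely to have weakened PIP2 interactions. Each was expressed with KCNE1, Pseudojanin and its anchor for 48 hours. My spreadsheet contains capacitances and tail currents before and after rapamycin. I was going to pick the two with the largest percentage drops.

That ranking could discard your best candidates. Pseudojanin works before recruitment, so the most sensitive variants may have almost nothing left to lose. Record each variant with phosphatase-dead Pseudojanin plus anchor, alongside the active version, without rapamycin. Select by fluorescence, retain near-silent cells, and divide currents by capacitance. Calculate 1 − (mean active density / mean dead density). A large value suggests low apparent PIP2 affinity, although it does not measure binding. Rank by percentage drop only where baselines match. Reports of this effect are inconsistent, so check all six before committing computer time.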